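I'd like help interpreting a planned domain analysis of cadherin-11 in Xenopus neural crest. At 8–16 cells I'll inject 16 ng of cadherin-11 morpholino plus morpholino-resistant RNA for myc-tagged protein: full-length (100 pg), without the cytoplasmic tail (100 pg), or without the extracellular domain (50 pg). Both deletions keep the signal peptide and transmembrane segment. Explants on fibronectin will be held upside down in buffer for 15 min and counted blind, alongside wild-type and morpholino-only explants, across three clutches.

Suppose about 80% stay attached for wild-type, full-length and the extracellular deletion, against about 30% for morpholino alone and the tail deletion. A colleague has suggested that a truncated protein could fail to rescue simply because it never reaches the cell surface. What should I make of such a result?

I first ask what differs between these constructs besides the missing domain. The RNA masses differ, but the extracellular deletion is much shorter, so 50 pg is roughly comparable in molecules to 100 pg of full-length. The tail deletion gets slightly more copies than full-length, so underdosing doesn't explain its failure.

Then I consider delivery. The extracellular deletion rescues, so enough of it evidently gets where it is needed. Only the tail deletion is in question. Losing catenin binding can slow cadherin export, but this construct keeps its signal peptide and membrane anchor, and tailless classical cadherins generally do reach the surface, having also lost their endocytic signals. To leave attachment at the morpholino's 30%, delivery would have to fall severely. I think that possible but unlikely.

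I would therefore read the result as showing that cadherin-11 supports attachment to fibronectin through its membrane-anchored cytoplasmic tail, while the extracellular domain, and thus homophilic binding, is dispensable in this assay. The full-length rescue supports morpholino specificity, and the transmembrane segment may still contribute, since every construct retains it. Myc staining against a membrane marker would be a reasonable answer to your colleague, and I would expect it to leave that reading intact.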